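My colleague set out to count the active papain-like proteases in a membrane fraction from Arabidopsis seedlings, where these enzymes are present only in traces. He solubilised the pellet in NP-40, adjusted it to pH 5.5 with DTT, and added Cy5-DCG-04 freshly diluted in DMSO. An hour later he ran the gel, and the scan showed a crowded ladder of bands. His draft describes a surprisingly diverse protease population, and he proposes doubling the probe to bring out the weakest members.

The count is not yet supported, because he used the probe as its ethyl ester. In detergent extracts with few targets, most of what this form labels can be unrelated protein. Doubling it may bury the real bands further, and an inhibitor control alone would identify the background while leaving it in place.

He should repeat the experiment with the free acid. Immediately beforehand, he should combine 1 µl of 1 mM DMSO stock with 8 µl of water and 1 µl of 100 mM NaOH, then keep this dark at room temperature for one hour. Longer exposure risks damaging the probe. He can dilute the product a hundredfold into buffered extract, giving 1 µM, and label for an hour as before.

The benefit has been seen only qualitatively, in another organism, so I would load acid and ester side by side at equal protein, each with and without a 30-minute pretreatment with 10 µM E-64. He should look for fewer insensitive bands with the acid and report only those that E-64 suppresses.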